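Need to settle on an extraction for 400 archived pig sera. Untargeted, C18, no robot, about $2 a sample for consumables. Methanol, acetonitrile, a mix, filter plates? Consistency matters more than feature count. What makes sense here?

I'd use cold methanol at 4:1 in tubes. It gives a fine, even precipitate and fits your budget comfortably. Neat acetonitrile tends to clump and recover protein-bound metabolites less consistently.

1. Randomise the sera into batches of 24 to 48, balancing study groups and storage age.
2. Thaw on ice, mix and pool 10 to 20 µL from each for single-use QC aliquots.
3. Add 200 µL cold methanol containing internal standards to 50 µL serum, ideally with a repeating positive-displacement pipette. Vortex immediately for 30 seconds.
4. Hold at −20 °C for 30 minutes, then spin at 15,000 g for 10 minutes at 4 °C.
5. Transfer 150 µL, reserve half at −80 °C and inject about 2 µL. Dry and reconstitute only if early peak shape or sensitivity is inadequate.
6. Include a blank and extracted QCs in each batch, injecting a QC every 8 to 10 samples.

A 1:1 methanol and acetonitrile mix is a good alternative if you want more complete protein removal. Filter plates save handling if you already have a plate centrifuge or manifold, but take much of your budget.

Before starting, extract six replicates of spare serum and aim for a median feature CV below 20%. If you also try acetonitrile, first bring the serum to 1% formic acid (5.6 µL of 10% per 50 µL). This can improve signal and, mainly in positive mode, consistency, possibly by freeing bound metabolites, but check it against methanol on your pig serum. Record haemolysis as you thaw, since it is common in pig sera.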